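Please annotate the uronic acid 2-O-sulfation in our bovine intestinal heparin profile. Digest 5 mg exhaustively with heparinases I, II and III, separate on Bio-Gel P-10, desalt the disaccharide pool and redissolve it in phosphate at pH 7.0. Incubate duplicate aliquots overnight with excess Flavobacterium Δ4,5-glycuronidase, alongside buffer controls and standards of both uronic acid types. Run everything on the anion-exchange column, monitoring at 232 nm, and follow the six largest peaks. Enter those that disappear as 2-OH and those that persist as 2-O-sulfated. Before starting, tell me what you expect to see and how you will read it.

I expect a clear split among the six peaks. The lyases leave a 4,5-unsaturated uronic acid that absorbs at 232 nm. The glycuronidase removes it when position 2 is unsubstituted, and the released sugar rearranges and loses that absorbance, whereas a 2-O-sulfate blocks cleavage. The dominant ΔUA2S-GlcNS6S peak should therefore persist, as should ΔUA2S-GlcNS, which ought to be prominent in bovine intestinal material. ΔUA-GlcNS6S, ΔUA-GlcNS and ΔUA-GlcNAc should vanish, although I am less sure which minor species will make the top six.

My main concern would be contaminating 2-O-sulfatase, since Flavobacterium makes one and an overnight incubation could let it expose sulfated disaccharides to cleavage. But the 2-O-sulfated standard would then shrink too, so the design already catches that. Conversely, weak enzyme could leave 2-OH peaks looking resistant, but excess enzyme, desalted material and neutral buffer make that unlikely, and the 2-OH standard tests it directly. Any chemical loss overnight will appear in the buffer controls.

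The lyases erase the distinction between iduronic and glucuronic acid, but they preserve the 2-O-sulfate, which is all I am annotating. Resistant tetrasaccharides are removed on P-10, so they cannot confuse the disaccharide assignments. Coelution is also unlikely to mislead me, since the major disaccharides separate well by anion exchange and a peak containing both types would show a reproducible partial loss.

I will run the procedure as written. Provided the 2-OH standard disappears and the sulfated standard holds, I will enter peaks lost in both duplicates as 2-OH and those retaining their buffer-control area as 2-O-sulfated.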